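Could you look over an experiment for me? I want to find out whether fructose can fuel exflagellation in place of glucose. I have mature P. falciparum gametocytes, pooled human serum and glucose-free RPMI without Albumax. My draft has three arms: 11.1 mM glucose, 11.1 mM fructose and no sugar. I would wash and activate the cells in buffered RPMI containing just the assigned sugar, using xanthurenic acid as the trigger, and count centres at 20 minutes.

Add 0.1% human serum, or 10 µL per 10 mL, to every wash and activation medium. With no serum, even glucose-fed males exflagellate unpredictably, so a poor fructose count would tell you little. The customary 10% would supply enough glucose to fuel all three arms. At 0.1%, you introduce roughly 5 µM, against a half-maximal requirement near 100 µM. Support for this level comes from a single strain, so first verify in three independent cultures that your sugar-free arm is inactive and your glucose arm matches a control containing glucose and 10% serum.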